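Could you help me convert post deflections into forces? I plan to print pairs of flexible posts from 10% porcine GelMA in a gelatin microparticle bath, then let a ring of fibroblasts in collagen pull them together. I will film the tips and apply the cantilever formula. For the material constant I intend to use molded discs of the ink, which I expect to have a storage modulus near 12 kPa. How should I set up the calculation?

Start with the modulus, because any error there passes straight into your forces. GelMA printed in such a bath can be more than ten times softer than its castings, so the molded value could inflate every force by that much. This is known for solid slabs of highly functionalized 10% porcine GelMA in FRESH v2.0, and you should check the size for your process.

Print slabs alongside the posts in about three batches, and cast companions with matching thickness, light exposure and rinsing. After bath removal, measure G′ on 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Do this at the culture ages you will film.

For a nearly incompressible, elastic gel, take E ≈ 3G′. A slender cylindrical post loaded at its tip gives F = 3πEr⁴δ/(4L³), where δ is a small deflection, r the radius and L the length. Measure those dimensions in medium, since prints can swell about twice as much as castings.

Size your posts provisionally for a G′ of 600–800 Pa, and calculate the final forces from the printed modulus.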